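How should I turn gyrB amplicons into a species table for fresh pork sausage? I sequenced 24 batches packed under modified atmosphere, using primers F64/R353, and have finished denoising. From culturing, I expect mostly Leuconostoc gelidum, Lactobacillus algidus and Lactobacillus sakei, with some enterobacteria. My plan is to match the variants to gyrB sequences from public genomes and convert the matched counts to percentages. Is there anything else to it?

Yes, your database also needs parE. This paralogue amplifies with your primers in Firmicutes and is often the main product. Matching only gyrB would throw away around 60–90% of your Leuconostoc reads and 80% of your L. algidus reads, but just 30% for L. sakei and none for the enterobacteria. The last two would look more important than they are.

Take both genes from several genomes per species, trim them to the amplicon, and search them together. Choose identity cutoffs from the distances within and between those species, since 98% can reject real members. Then add each species' gyrB and parE counts and divide by all reads of either gene in that batch. It may feel like double counting, but the sums generally do not overstate these species, so don't divide by two.

Check that each species' parE fraction stays reasonably steady across batches. Large swings suggest low counts or misassignment. Validation of this approach is limited, and Leuconostoc can still come out low, so run a mock community and compare a few batches with genus-level 16S profiles.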